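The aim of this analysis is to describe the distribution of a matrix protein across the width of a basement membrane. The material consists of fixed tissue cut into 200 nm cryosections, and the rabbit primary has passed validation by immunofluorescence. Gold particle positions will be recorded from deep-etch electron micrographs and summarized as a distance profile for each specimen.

Particle counts arise from both antigen abundance and reagent access. Dense matrix can hinder gold secondaries, leaving profiles too sparse to interpret despite good fluorescence. We will therefore apply the primary, an unconjugated goat anti-rabbit bridge, and gold anti-goat IgG in succession, aiming to give the gold more reachable binding sites. Since the benefit is unconfirmed for this target, counts per membrane length will first be compared with two-layer, no-primary, and no-bridge sections. Given the longer linkage, peaks only 10–20 nm apart will not be treated as distinct.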